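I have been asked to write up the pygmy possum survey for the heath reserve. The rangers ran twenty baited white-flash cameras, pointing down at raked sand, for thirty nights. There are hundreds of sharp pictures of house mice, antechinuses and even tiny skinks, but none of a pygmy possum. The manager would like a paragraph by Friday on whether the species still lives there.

My first thought is that a camera that catches skinks would catch a possum. But that only tells me the sensor works, and the possum still has to walk underneath. This setup can photograph other mammals freely while detecting resident Julia Creek dunnarts about a tenth as often per night as box traps do. Findings elsewhere are mixed, so I must check for my own animal.

I need records from identical cameras in heath known to hold pygmy possums. Failing that, I will alternate cameras and live traps there, removing camera bait while trapping. Possum events at least ten minutes apart, divided by working camera-nights, give me p. Our chance of at least one detection was then P = 1 − (1 − p)^600.

If p were 0.01, P would exceed 99%. If it were 0.0005, P would be only about 26%. Both figures are optimistic if our population is sparser.

Until I know which is nearer, Friday's paragraph will say "inconclusive", with no suggestion that the possums are gone or rare.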